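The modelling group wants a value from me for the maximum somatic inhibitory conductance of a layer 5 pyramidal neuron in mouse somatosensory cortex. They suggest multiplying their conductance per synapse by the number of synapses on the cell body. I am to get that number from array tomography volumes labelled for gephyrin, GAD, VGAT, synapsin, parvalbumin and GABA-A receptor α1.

First I must build the synapse list with the gephyrin channel switched off. Between about a fifth and a third of inhibitory synapses on these cell bodies have no detectable gephyrin. Requiring it would shrink my count by that much, and their multiplication would carry the error straight into the model.

I will accept sites where GAD, VGAT and synapsin coincide on at least two consecutive 70 nm sections, with α1 alongside on at least one. This criterion comes from practical use and has not been compared directly with alternatives. It also overlooks synapses without detectable α1, which I will tell the modellers. Counting every touching bouton would be no better, since some may synapse on neighbouring cells.

Afterwards I will score parvalbumin and gephyrin. The negative fraction is not consistent from lab to lab, and it varies among somata, so I will check it in our volumes instead of borrowing a correction factor. The modellers will get the receptor-defined count per complete soma, multiplied by their conductance per synapse, with the spread across mice.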